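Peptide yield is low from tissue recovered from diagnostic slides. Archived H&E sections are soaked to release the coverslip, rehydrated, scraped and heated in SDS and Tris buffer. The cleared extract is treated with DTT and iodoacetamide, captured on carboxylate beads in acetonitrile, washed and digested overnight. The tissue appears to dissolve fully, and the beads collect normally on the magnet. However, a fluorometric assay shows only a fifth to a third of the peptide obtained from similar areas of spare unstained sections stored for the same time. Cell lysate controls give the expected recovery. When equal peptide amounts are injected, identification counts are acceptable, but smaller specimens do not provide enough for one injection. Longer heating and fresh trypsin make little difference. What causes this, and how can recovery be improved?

The likeliest cause is reducing and alkylating while the stain is still in the extract. Eosin may react with iodoacetamide and hinder digestion, though the mechanism is uncertain. Injecting equal peptide amounts hides the loss.

Do the bead cleanup first, which should bring yield close to that of unstained tissue. Bind the untreated extract in 70% acetonitrile, then wash twice with 70% ethanol and once with acetonitrile. Resuspend in 50 mM ammonium bicarbonate, reduce with 10 mM DTT at 50 °C, then alkylate with 20 mM iodoacetamide at room temperature in the dark, for 45 minutes each. Digest as usual. Confirm by comparing yields from both orders on spare stained and unstained sections.

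If yield stays low:

1. Dye or aluminium mordant could disturb bead binding or release. Destain before scraping with 1% HCl in 70% ethanol for 30 to 60 seconds, then rinse in 70% ethanol and Tris, pH 8.5, until pale. If losses persist, replace the beads with S-Trap micro columns.
2. Protein may be lost during clearing, because residual mountant can hold it in nearly invisible fragments. Add three fresh xylene washes after removing the coverslip.
3. Residual dye may suppress the assay signal. If stained samples give several times the peptide intensity at nominally equal loads, you have more than you think. Confirm by spiking in peptide standard, and quantify by MS signal instead.

To locate a remaining loss, run equal proportions of cleared extract, pellet, dried bead supernatant and an SDS eluate of the digested beads on a sensitive gel, alongside unstained equivalents. A weak extract implicates extraction, while protein in the supernatant or left on the beads implicates the bead step.

For the smallest specimens, a fallback is to destain, heat in 20 µL of 0.1% DDM in 50 mM TEAB at 95 °C for an hour, digest in the same tube and desalt on a C18 tip.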